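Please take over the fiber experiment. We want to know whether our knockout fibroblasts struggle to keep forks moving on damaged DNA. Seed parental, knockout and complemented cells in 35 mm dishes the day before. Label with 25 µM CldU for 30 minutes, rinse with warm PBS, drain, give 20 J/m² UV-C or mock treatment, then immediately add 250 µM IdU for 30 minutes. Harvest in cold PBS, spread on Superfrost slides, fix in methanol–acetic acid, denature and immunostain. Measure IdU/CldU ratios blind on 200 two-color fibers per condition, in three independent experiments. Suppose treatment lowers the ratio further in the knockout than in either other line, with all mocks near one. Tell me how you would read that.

A lower ratio tells us that forks made less DNA after irradiation relative to before, so we need to ask what else could produce that specifically in the knockout. Unequal UV delivery seems unlikely, because the dishes are rinsed and drained alike. The dose should leave several lesions along a typical track, enough to challenge most forks. Leftover CldU or unequal antibody detection should also disturb the mocks, and complementation argues against an unrelated clonal defect.

CldU could sensitize the first track to UV breakage, but all three lines receive the same label and dose. Degradation reaching back into that track would tend to raise the ratio. Likewise, scoring only two-color fibers omits forks that stop completely, which would more likely understate a knockout defect than create one.

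The possibility that survives is a difference in starting speed. Mock ratios sit near one whether forks are fast or slow, because each fork is compared with itself. Yet faster forks meet more lesions per minute, and so lose a greater share of their progress even if each lesion delays them equally. If the knockout runs faster, its ratio could fall further with normal lesion bypass, and complementation would rescue that too. This would need a substantial speed difference, so I consider it the less likely explanation, and our existing measurements can settle it.

I would run the experiment as written, with one precaution at analysis: compare the absolute track lengths behind the ratios. Provided the knockout's CldU tracks are not appreciably longer, I would be fairly confident that losing the gene impairs fork progression on UV-damaged DNA. If they are longer, we risk mistaking a speed effect for poor damage tolerance. The ratio alone would not distinguish slower bypass from defective repriming, increased fork reversal or loss of newly made DNA.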